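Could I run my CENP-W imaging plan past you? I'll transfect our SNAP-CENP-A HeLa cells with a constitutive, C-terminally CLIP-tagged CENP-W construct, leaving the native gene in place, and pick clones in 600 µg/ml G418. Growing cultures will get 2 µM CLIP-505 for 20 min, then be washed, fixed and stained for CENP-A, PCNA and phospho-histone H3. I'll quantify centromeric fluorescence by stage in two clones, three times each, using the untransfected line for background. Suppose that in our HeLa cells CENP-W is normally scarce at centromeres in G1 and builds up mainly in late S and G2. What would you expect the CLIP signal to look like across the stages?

I'd expect faint centromeric CLIP signal in G1, a rise through S that is steepest late on, and the brightest interphase spots in G2, overlapping CENP-A in both clones.

With no quench, you're labelling the whole tagged pool, so the spots report how much is sitting at centromeres at each stage. The promoter runs throughout the cycle, but CENP-W needs CENP-T and centromeric binding sites to be recruited. The tagged copy should therefore follow the native pattern, with any surplus mostly adding diffuse signal.

Could constant expression of tagged centromere proteins upset the cycle enough to mislead you? It would have to shift loading relative to the stage markers. A somewhat longer G1 or G2 would mainly change how many cells land in each bin, since you're staging each one by PCNA and phospho-histone H3. Native CENP-W is still there, clones with serious division defects tend not to expand, and two clones help expose an oddity in either. I'd go ahead as planned.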